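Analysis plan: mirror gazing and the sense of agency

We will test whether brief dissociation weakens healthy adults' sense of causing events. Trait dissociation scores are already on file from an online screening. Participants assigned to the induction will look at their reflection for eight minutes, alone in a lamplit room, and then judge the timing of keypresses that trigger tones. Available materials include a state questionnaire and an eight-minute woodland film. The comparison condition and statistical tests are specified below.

Controls will read an article on the history of mosaics for eight minutes in the same room and light. The film will form an additional induction arm. Watching it passively is expected to increase depersonalization/derealization (DPDR) at average and high trait levels, so treating it as the control could conceal an effect on agency.

DPDR and absorption will be scored separately at baseline, after the eight minutes, and after the short timing task, which will follow immediately. Absorption may increase in all arms. Participants will also rate their agency by questionnaire.

Each state score will be modeled as condition × time × trait dissociation, with a random intercept for participant. For reading, film, and mirror respectively, contrast weights will be (−2, 1, 1) and (0, −1, 1). The same contrasts will apply to agency.

Because reading has had little validation, we will estimate readers' DPDR change at the trait mean and one standard deviation either side. If it rises, we will not interpret a null group difference as evidence that dissociation leaves agency intact.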